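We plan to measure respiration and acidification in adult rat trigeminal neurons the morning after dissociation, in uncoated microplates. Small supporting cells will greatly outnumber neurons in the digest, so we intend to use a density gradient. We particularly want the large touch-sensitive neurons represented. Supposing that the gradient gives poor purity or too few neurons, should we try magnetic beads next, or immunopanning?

Both choices assume that the commonest cells must supply much of the signal. Yet a sensor adds up activity, and where cell sizes are very unequal, most of that activity may belong to a minority. You could be overrating the supporting cells, and each further separation would put your large neurons at risk.

In overnight cultures of adult rat dorsal root ganglia, just 10% neurons can dominate both oxygen consumption and acidification, probably through sheer bulk. That makes purification dispensable there. For trigeminal cultures it is only a suspicion, but I would test it before buying beads.

Clear the myelin through 15% bovine serum albumin and plate the mixture straight onto the plastic. Shortly afterwards, wash some wells repeatedly with medium, adjusting the timing until neurons detach and supporting cells remain. Next morning, give washed and unwashed wells identical injections, then count cells with NeuN and DAPI. An almost empty well would be quiet too, so check retention.

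After background correction, the non-neuronal share is (washed rate / mixed rate) × (non-neuronal count in mixed wells / non-neuronal count in washed wells). If it is too small to account for your effect on either readout, use the mixture.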